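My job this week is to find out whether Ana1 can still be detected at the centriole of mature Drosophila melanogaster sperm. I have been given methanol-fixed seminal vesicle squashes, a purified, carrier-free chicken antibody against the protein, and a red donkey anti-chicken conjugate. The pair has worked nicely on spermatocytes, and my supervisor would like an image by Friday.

Normally I would add the donkey secondary, but it is IgG, and most such conjugates tested label the mature sperm's centriolar region without any primary. Clean spermatocytes cannot exclude that. I will instead label the chicken IgY directly, at 2 mg/mL in 0.1 M bicarbonate, pH 8.3, with a tenfold molar excess of NHS-ester dye for one hour, then desalt. I expect a dimmer signal. This route is inferred from limited evidence, so nonimmune IgY, matched for dye load and concentration, must leave the nuclear base blank in mature sperm.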